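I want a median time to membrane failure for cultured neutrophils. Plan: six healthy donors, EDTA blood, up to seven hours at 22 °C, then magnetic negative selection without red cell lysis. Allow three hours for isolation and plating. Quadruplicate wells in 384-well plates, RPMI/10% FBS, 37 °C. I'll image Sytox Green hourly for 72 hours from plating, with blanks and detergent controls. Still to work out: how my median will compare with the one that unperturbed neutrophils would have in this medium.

Dye exclusion assays work most simply with cell lines, which are healthy at plating and have no running clock. Neutrophils are already ageing, so your potential ten hours before plating deserve a look. To distort a median of roughly a day or more badly, those hours would have to count almost like hours in culture. They shouldn't, because apoptosis proceeds much more slowly at 22 °C, plasma supports survival, and EDTA restrains adhesion and calcium-dependent activation. I would roughly estimate a cost of a few hours at most, with little Sytox signal at the start.

The method also assumes that preparation leaves cells quiet, and neutrophils are easily activated. However, negative selection leaves them essentially unlabelled, and omitting lysis avoids osmotic stress. A few residual red cells have no nuclei to stain, so they matter little if you take 100% from the detergent wells.

Your median should be a reasonable approximation to that of unperturbed neutrophils in this medium, perhaps slightly shorter, and probably smaller in its bias than the spread between donors. Report it as time from plating, alongside each donor's holding time. It measures membrane failure, so it will fall hours later than a median for apoptosis.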